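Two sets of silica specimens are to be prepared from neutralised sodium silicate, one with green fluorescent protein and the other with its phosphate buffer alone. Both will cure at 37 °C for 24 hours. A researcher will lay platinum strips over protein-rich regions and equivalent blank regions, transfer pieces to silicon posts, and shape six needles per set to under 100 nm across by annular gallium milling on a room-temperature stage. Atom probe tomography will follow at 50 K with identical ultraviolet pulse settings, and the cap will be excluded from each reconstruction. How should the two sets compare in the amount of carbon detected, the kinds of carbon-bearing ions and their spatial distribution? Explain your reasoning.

I first ask where carbon can come from. Each GFP molecule brings roughly 1,200 carbon atoms and 300 nitrogen atoms in a barrel about 3 by 4 nm. Phosphate and silicon posts bring essentially none, while silicate solution can carry some carbonate from air.

The platinum is less innocent, since beam deposition uses a carbon-rich precursor. Excluding the cap removes most of that carbon, but not material driven beneath it or admitted through open pores. To hide the protein, however, this would have to produce comparably dense carbon pockets throughout the needle. Beam mixing reaches only tens of nanometres, and annular milling removes the exposed sides. In well-dried, compact silica I would expect contamination mainly near the apex, surfaces and cracks. The precursor also contains no nitrogen.

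Drying and room-temperature gallium milling could unfold the protein or break its bonds. Yet most of its atoms should remain trapped in the silica, and field evaporation fragments it anyway. I would distrust gallium-rich margins and fine molecular shapes, but would not expect the interior carbon to vanish.

The matrix also complicates identification. CO⁺ overlaps Si⁺ at 28 Da, CO₂⁺ overlaps SiO⁺ at 44, and N⁺ overlaps Si²⁺ at 14. This compromises exact stoichiometry, but carbon at 6 and 12 Da remains useful.

I therefore expect clearly more carbon in the GFP set, with a wider range of ions, including C⁺, C²⁺, hydrocarbon fragments and CN- or CO-containing species. These should occur together in interior patches a few nanometres across, or larger ones where protein has aggregated, with counts varying between needles. The blanks should show a low but nonzero level of simpler carbon ions, diffuse or near surfaces. Buried clusters containing both carbon and nitrogen should distinguish the sets best.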